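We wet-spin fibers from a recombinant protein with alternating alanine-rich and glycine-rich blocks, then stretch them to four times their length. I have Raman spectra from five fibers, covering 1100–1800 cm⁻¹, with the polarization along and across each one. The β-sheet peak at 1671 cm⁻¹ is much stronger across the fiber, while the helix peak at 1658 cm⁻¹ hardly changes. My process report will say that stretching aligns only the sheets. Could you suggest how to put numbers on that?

Your two kinds of block matter here, because alanine-rich segments can form α-helices and glycine-rich segments can form 3₁-helices. Both scatter near 1658 cm⁻¹. When they lie along the fiber, the first favors parallel polarization and the second perpendicular, so their sum can stay constant despite good alignment. Other helical bands balance differently, so let them decide.

1. Fit each pair of spectra together over 1150–1750 cm⁻¹, without normalizing them separately. Use Gaussian–Lorentzian peaks that share positions, widths and shapes.
2. Place amide I components at 1640 (coil), 1658 (helix), 1671 (sheet), and 1684 and 1698 cm⁻¹ (turns).
3. Most importantly, fit amide III with about six components, including 1266 and 1241 cm⁻¹, and fit 1416 cm⁻¹ with its neighbors.
4. Convert heights to P = (I∥ − I⊥)/(I∥ + I⊥). Get uncertainties from your replicates and about 15 refits, shifting starting positions and widths by ±5 cm⁻¹ and heights by 10%.
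5. Confirm that coil gives about zero and that sheet bands agree in magnitude, with a negative sign in amide I. Check that the 1266 cm⁻¹ value survives changes to neighboring widths.

If 1658 cm⁻¹ stays near zero while 1266 and 1416 cm⁻¹ are clearly polarized, report oriented helices, probably of both types. A positive 1241 cm⁻¹ band is insufficient, since your aligned sheets contribute there. If the fit reveals opposite signs in amide I and III, positive amide I indicates mainly α and negative mainly 3₁, assuming axial helices. Write "consistent with random" only if every helical band is near zero with small errors. Anything else is inconclusive.

Evidence for this cancellation is thin, so check your material with solid-state ¹³C NMR for both helix types. These spectra cannot separate helix proportions from degree of alignment, and two polarizations assume symmetry around the fiber and can miss some tilted arrangements.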